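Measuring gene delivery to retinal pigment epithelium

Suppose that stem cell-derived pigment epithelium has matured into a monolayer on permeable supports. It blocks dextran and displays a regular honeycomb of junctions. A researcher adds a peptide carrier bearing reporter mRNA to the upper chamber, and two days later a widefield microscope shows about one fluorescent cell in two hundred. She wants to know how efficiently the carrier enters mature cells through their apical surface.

At this frequency, the answer depends on the height of each positive cell. Unpolarized cells may lie on the epithelium without disturbing its barrier or junctions. They receive the dose first and may display receptors that polarized cells keep on their basolateral side. Widefield images blend the two populations, and scoring only the top layer enriches for the wrong one.

Begin by fixing the culture on its support. Stain nuclei, ZO-1 and a cell outline marker, and mount with a spacer to avoid flattening. In fields chosen beforehand, record confocal stacks from the membrane to beyond the highest cell, at intervals of 1 µm or less. Map the monolayer with the reporter switched off, judging height locally because supports ripple.

The decisive step is to inspect every positive in both XZ and YZ. It is integrated if its nucleus lies among those of adjacent cells and it shares their junctional belt. It is overlying if it rests above that belt with monolayer cells underneath. Record uncertain cells, and those at edges or gaps, separately.

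Efficiency is 100 × integrated positives / all integrated cells. Present it beside the overlying count and the all-cell percentage, then recalculate with uncertain cells included. About 100 integrated positives give ±20% relative precision. If none appear among N cells, the approximate 95% upper limit is 300/N percent. Dose unpolarized cultures in parallel to confirm that the carrier works.

Finally, test whether overlying positives were pushed out after uptake, which would make this efficiency an underestimate. Compare overlying cell numbers on dosed and undosed supports, look for shed positives in apical washes, and image earlier times. Signal that begins within the sheet and later appears above it suggests extrusion.

These checks matter because the artifact has only qualitative support, from a different tissue. The exclusion does not apply to deliberately stratified cultures, whose surface cells are the target.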